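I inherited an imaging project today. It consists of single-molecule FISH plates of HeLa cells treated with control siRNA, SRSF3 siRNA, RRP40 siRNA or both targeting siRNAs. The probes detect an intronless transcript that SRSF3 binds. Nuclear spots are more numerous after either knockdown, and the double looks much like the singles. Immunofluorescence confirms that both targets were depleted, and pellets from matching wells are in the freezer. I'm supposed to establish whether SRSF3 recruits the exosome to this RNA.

Most people would start by counting spots per nucleus and taking the nonadditive double as evidence of recruitment. But I would expect the same images if SRSF3 knockdown simply disabled the pathway. In HeLa cells it lowers RBM7, ZCCHC8 and MTR4, which together form the exosome adaptor NEXT. Neither stain would reveal that, and binding doesn't tell me why the RNA accumulated.

So the pellets matter most. I'll blot all four conditions for the three NEXT subunits, SRSF3, RRP40 and a loading control. Nobody has pinned down the size of this loss, so I need a ladder of diluted control lysate to estimate ours. I'll also prepare nuclear RNA from fresh wells and assay a promoter upstream transcript, with RRP40 knockdown as my positive control. If it rises without SRSF3, I should suspect broadly impaired decay.

To test recruitment, I'd follow the decay of a binding-site mutant in undepleted cells, counting cytoplasmic spots too in case export changes. For now, my summary will name NEXT loss as a possible cause, alone or alongside direct recruitment.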